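When you compare things under one fixed condition, part of what you measure is how well that condition suits each of them.

Consider two diluents for a platelet test. In citrated blood that has rested for half an hour, saline with calcium gives the stronger response to an activating peptide. In freshly drawn blood, that response is depressed, and plain saline appears better. The reason is unknown, but the ranking plainly belongs to a particular waiting time.

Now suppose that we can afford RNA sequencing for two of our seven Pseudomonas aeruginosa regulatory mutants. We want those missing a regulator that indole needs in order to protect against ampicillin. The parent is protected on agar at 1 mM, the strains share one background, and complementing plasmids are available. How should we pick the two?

We are about to sort different candidates with only one known working condition. If their best conditions differ, a test there will confuse being badly suited with being incapable. The strains correspond to the diluents, and the indole dose to the waiting time, though no common mechanism is implied. We could spend the budget on regulators that protection can do without.

A mutant unprotected at its parent's dose may be protected by less indole or by more. So first find ampicillin doses that inhibit all strains about equally. Then spot each strain at 0, 0.1, 0.25, 0.5 and 1 mM indole, with and without antibiotic. Keep concentrations in separate enclosures, and read at 24 hours. Where nothing happens, try 0.05 mM, a tolerated 2 mM, and adjacent ampicillin doses. Sequence mutants that remain unprotected everywhere and recover when the gene is put back.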